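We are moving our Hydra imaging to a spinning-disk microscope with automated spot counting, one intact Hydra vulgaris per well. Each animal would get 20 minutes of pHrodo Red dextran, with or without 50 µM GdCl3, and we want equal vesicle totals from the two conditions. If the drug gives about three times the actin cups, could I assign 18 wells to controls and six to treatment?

Give treatment as many wells as controls. With this animal, dose and dye, cups can rise markedly while labeled vesicles show no detectable gain, and automating the count gives you no reason to assume otherwise. The extra cups may not close, or their vesicles may escape detection. Measure control vesicles per animal on the new microscope, and divide your target by that to get the wells per condition. Then compare treated and control puncta at identical settings. Add treated wells if their yield is lower, and remove some only for a repeatable gain.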